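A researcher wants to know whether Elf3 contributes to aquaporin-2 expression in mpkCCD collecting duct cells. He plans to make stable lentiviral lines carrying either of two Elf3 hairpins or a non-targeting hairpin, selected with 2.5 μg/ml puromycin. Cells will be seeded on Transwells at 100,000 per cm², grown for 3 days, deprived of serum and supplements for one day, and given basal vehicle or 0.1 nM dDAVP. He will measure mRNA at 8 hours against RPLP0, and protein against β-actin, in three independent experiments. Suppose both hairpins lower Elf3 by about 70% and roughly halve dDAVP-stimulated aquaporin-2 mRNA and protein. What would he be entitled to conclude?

The main question with any hairpin experiment is whether the effect comes from losing the intended target. An off-target explanation would require two different sequences to lower aquaporin-2 by chance, and to a similar degree, while both also lower Elf3. That is unlikely. Lentiviral infection, hairpin expression and puromycin selection are shared with the non-targeting line, as are the filter culture and serum withdrawal, so these do not account for the difference.

The measurements also support each other. Aquaporin-2 mRNA and protein fall together against different references, so a shift in one housekeeping gene is a poor explanation. The fall in mRNA indicates that Elf3 acts, at least in part, on transcript abundance. The remaining expression is unsurprising, because about 30% of Elf3 remains and other factors also regulate this gene.

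The design does not distinguish binding of Elf3 at the aquaporin-2 gene from an indirect action through vasopressin signalling or the differentiated state of the cells, but either would be a contribution. The vehicle samples will show whether basal expression also falls, if it is high enough to measure.

Provided the effect is consistent across the three experiments, he is entitled to conclude that Elf3 contributes to aquaporin-2 expression and is needed for its full dDAVP-stimulated level in mpkCCD cells, with a 70% knockdown roughly halving both mRNA and protein.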